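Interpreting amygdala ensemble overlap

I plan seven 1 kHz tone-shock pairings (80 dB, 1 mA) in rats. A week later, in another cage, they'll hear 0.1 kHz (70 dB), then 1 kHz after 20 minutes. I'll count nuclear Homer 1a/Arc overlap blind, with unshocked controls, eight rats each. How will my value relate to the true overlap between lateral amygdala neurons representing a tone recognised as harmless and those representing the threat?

Nuclear Homer 1a marks neurons active roughly 25 to 30 minutes before sacrifice, and nuclear Arc marks those active in the last five or so. Overlap therefore compares two tone representations only if the rat hears both tones.

Frequency choice could shift overlap somewhat through auditory tuning, but here it does something more serious. Rat hearing at 70 dB extends down only to roughly 250 Hz, so a clean 0.1 kHz tone will almost certainly be inaudible. Low freezing would look like recognition of safety, while Homer 1a would mostly label neurons activated by handling, the new cage and background activity.

Your value will therefore measure overlap between that background and the threat ensemble. It will probably sit nearer chance and understate any real sharing, but it cannot estimate the overlap you want. Unshocked controls and blind counting cannot supply the missing stimulus.

Use a clearly audible tone, such as 7 to 15 kHz, confirm that the rats freeze little to it, and include a group with silence in the first period.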